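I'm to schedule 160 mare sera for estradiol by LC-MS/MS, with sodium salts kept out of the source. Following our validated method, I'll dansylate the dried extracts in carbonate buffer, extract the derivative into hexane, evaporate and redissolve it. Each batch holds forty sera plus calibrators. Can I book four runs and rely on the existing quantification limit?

A ban on salts makes me think of replaced ingredients, and a replacement can lower yield enough to invalidate an old limit. In estradiol sulfonylation, DMAP gives roughly 70% of the buffer's product with dansyl chloride and 40% with pyridine-3-sulfonyl chloride, perhaps from weaker basicity, although it works with an aryl fluoride. For a salt-free reaction I'd choose quinuclidine in acetonitrile, which matches buffer.

But that loss requires the carbonate to have been replaced, and mine is still there. The salts stay in the aqueous layer after doing their job. The validated limit therefore applies. I'll keep the buffer and book four runs with the normal calibrators.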